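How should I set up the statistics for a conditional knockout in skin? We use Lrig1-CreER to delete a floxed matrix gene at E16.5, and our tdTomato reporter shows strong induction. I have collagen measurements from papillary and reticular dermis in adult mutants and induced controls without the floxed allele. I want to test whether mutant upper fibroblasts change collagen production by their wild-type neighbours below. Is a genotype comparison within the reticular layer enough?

First establish that those neighbours are wild type. Sparse Lrig1-CreER induction mostly hits arrector pili and dermal papilla, but efficient induction reaches plentiful sheath cells, reticular fibroblasts and even occasional Sca1+ cells in fat. A reticular phenotype could therefore reflect local deletion.

For each mouse, count what fraction of reticular PDGFRα+ cells carry tdTomato, scoring sheaths separately and checking leak in uninduced animals. That fraction is too poorly characterised to assume. Then assay deletion in reticular cells directly, since reporter and target can recombine differently. Your comparison cannot demonstrate signalling between layers until local deletion is accounted for.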